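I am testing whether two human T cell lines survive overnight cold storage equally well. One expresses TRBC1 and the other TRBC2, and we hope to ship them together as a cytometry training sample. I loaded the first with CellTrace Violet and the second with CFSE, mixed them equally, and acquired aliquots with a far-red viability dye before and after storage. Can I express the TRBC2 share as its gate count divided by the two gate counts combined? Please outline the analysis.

Yes, that ratio answers your question. It becomes biased when a faint anti-TRBC2 antibody drops cells out of the positive gate. You labeled each line before mixing, so identifying it does not depend on antibody binding.

1. Apply compensation and select live singlets at both time points.
2. Gate the violet-only and CFSE-only populations, confirming as usual that they account for nearly all live cells. Exclude events carrying both dyes, which are often aggregates.
3. Compute the TRBC2 line's share as 100 × CFSE-only events / (CFSE-only events + violet-only events).
4. Subtract the measured starting share from the share after storage, and repeat with independently prepared mixtures. A consistent fall means poorer relative recovery of the TRBC2 line.
5. Record live cell concentrations too, because equal losses leave the ratio unchanged.

Should the trainees identify the lines with antibodies, have them check their stain against your dye labels, since anti-TRBC2 performance is uneven between laboratories. Your storage analysis can proceed as planned.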